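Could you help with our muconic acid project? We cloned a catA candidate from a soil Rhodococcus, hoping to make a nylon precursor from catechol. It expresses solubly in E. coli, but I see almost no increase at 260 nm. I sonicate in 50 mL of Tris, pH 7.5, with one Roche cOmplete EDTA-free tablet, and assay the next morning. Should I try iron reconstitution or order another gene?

Before doing either, make lysate without the tablet. It can leave a yeast catechol 1,2-dioxygenase with under a tenth of its activity, although your bacterial enzyme may differ. Split a new pellet between cold buffers with and without inhibitor, and assay at once. Avoid freezing, and skip the overnight wait, which can cost about half the activity. Next, spike some inhibitor-free lysate with your usual tablet concentration for your usual contact time, keeping an unspiked portion beside it. If omission restores activity and spiking lowers it, keep your gene. Pursue iron if fresh, inhibitor-free lysate stays inactive.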